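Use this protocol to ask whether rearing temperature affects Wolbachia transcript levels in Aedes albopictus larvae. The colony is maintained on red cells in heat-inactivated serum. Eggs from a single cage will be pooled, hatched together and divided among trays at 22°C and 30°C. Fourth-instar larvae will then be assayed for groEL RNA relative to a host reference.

Run the two-temperature comparison with the colony's usual diet.

1. Assign larvae to replicate trays at random, so that both temperatures draw on the same parents.
2. Match food, density and stage at collection, since these could also affect expression.
3. Add no unheated blood group. That control matters when studying the response to feeding, because heated human plasma fails to raise Wolbachia transcripts in adult females at six hours. Here the parental meal is shared and the question concerns temperature.
4. Record the colony diet, and compare normalized groEL between temperatures with trays as replicates.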